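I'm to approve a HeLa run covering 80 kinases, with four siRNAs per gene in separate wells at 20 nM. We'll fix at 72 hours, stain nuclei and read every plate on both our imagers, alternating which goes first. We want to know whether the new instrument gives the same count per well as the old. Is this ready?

Bleaching is the obvious objection, but alternating the order keeps it from favouring either machine.

What catches my eye is four wells spent on each target. Every reagent carries a bias of its own, and measuring reagents apart can be an expensive way to average it down. For ranking genes, one pool of four siRNAs can do as well, probably because each sequence's side effects are diluted. Labs disagree, so for that job I'd check a subset, then run duplicate pools and spend the savings on new sequences.

But both imagers will see the very same wells. If an siRNA halves the cell number through the wrong transcript, both should report the halving. Off-target effects may be plentiful without changing whether the instruments agree, and every well supplies another useful pair of counts.

I'll approve the layout as written, and plot each well's difference between imagers against its mean count.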